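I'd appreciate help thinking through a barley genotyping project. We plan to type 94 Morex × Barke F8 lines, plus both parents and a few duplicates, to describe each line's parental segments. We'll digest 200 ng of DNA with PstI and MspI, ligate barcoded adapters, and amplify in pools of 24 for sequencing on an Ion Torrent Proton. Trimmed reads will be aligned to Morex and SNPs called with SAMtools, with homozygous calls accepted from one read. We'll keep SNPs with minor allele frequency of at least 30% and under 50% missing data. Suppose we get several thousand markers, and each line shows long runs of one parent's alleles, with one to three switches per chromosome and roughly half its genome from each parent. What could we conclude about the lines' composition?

F8 lines should be about 99% homozygous, so one read usually identifies the allele correctly. The Proton does make errors, but mainly insertions and deletions in homopolymers, whereas you are scoring SNPs. Your 30% frequency filter removes sites created by sporadic miscalls, and the parents and duplicates show how often wrong calls remain.

Those errors would appear as isolated discordant markers. With several thousand markers across seven chromosomes, each segment typically rests on tens to hundreds of calls, even allowing for missing data. Sequencing errors could not switch all of those to the same parent, and frequent errors would give many short apparent switches. One to three per chromosome is about what this population should have.

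You could conclude that the lines are the expected, largely homozygous mosaics of Morex and Barke, with roughly equal contributions, and assign the long runs to their parents with confidence. Each crossover lies between its flanking informative markers, although very short segments and small residual heterozygous tracts may be missed.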